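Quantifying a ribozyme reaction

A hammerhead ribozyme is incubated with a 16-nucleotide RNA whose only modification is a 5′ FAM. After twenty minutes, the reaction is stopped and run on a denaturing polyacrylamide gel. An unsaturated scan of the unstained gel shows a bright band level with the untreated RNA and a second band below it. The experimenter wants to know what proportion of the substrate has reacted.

Most people would first divide the product intensity by the sum of both bands, and here that is correct. Extra care is needed with FAM–BHQ1 probes, because BHQ1 can lose most of its quenching in a denaturing gel, probably through chemical modification. Corrections taken from solution measurements then greatly underestimate cleavage. This RNA, however, carries no quencher, so substrate and product should be about equally bright per mole. Subtract background from the product intensity P and substrate intensity S, and report P/(P + S).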